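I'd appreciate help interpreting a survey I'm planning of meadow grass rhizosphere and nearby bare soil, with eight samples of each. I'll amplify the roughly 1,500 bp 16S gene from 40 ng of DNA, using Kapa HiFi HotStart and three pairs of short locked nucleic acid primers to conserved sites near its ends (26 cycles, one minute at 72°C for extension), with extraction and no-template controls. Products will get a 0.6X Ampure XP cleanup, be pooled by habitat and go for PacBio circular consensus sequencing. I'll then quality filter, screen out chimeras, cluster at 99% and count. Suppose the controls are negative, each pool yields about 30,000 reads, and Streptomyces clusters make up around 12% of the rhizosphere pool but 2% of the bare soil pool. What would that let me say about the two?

Let's start with what we're counting: each pool's share of amplified 16S copies. We have about 3,600 Streptomyces reads against 600, far beyond read-sampling noise, and the negative controls make reagent contamination an unlikely explanation.

Could amplification create that gap? Streptomyces is GC-rich and typically carries about six rRNA operons, and our three primer pairs may favour some taxa, so 12% of reads needn't mean 12% of cells. But both habitats get the same chemistry, with a polymerase that handles GC-rich templates well and enough extension time for 1,500 bp. We would need the bias to differ roughly sixfold between habitats to erase the result, which is unlikely.

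Next we look at the denominator. Root fragments can contribute plastid and mitochondrial sequences, which we should remove after classification. These would mainly dilute the rhizosphere pool. If they made up a fifth of its reads, for example, our 12% would become 15%, strengthening the contrast.

Then we have the pooling. Unless products are barcoded first, we lose track of which sample supplied which reads. Could one hotspot explain everything? With equal contributions and seven rhizosphere samples at 2%, the eighth would need to be 82% Streptomyces, which is implausible for meadow soil. Enrichment in only some samples remains possible, though. We should pool equal amounts of product, and add barcodes if we want to see how consistent the difference is.

So we can say that Streptomyces makes up about six times as large a share of the recovered 16S sequences in the rhizosphere pool as in the bare soil pool, consistent with enrichment around these grass roots. That describes relative abundance in the pooled samples. It doesn't establish six times as many cells per gram, greater activity or enrichment around every plant.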